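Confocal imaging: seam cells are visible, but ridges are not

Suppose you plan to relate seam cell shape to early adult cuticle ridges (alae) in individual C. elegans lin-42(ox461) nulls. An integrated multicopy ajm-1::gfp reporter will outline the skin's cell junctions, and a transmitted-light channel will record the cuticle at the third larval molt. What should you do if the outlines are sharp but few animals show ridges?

The usual response is to adjust the optics and image more animals, then accept that ridges are rare. This assumes that the reporter leaves the phenotype alone, which no amount of imaging in the marked strain can establish.

**Possible cause.** In ox461 nulls, the seam marker scm::gfp (wIs51) takes precocious alae from essentially universal to nearly absent, and mlt-10::gfp (mgIs49) lowers them to about a quarter of animals. Yet elt-5::his-24::mCherry (gaIs233) preserves their frequency, so skin expression alone is no guide. Those findings do not settle what your junction reporter does. If it also suppresses alae, you would be relating cell shape to a defect that your label had largely removed.

**Diagnosis.** Run this comparison before collecting the main image series.

1. Obtain nulls with and without the junction reporter, preferably as sibling lines from one cross.
2. Hatch both at low density on OP50 bacteria at 20°C. Maintain their food supply, as starvation can itself suppress early alae.
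3. Collect 20 or more of each at the third molt, using vulval invagination instead of elapsed time.
4. View both on the same differential interference contrast microscope, and grade alae as absent, partial or complete.
5. Compare the strains for the fraction with any ridges and the fraction with complete ridges.

A marked wild type cannot replace this control, because it has no early alae to lose. Normal seam cell numbers are equally uninformative.

**Action.** If both lines lack ridges, revisit feeding, staging and focus. If both show them at similarly high rates, large suppression is excluded, so keep the reporter and adjust the confocal's transmitted-light imaging. If only the marked line falls short, take alae frequencies from unmarked nulls or nulls carrying gaIs233. That marker shows nuclei and cannot supply outlines, so for the paired images, try another boundary marker and put it through the same five steps.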